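A mouse geneticist would naturally assume that a gene trap, an insertion that interrupts a gene, has abolished its function if the retina develops badly. Yet a trap can spare a cell type that true deletion damages, probably because some transcripts splice around the insertion. An intervention can thus have a large effect and still leave enough activity to mislead.

Consider a case from protein trafficking.

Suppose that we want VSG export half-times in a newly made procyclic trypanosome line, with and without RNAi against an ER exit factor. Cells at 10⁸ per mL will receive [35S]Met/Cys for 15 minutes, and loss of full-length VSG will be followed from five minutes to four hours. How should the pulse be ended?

The usual choice, tenfold dilution into complete medium, resembles the trap: it impedes labeling without necessarily abolishing it. In some such lines, incorporation lasts up to 30 minutes longer. This hides early loss and inflates the half-time.

The nearest equivalent of deletion is to halt translation. Pilot cycloheximide at 10–100 µg/mL against no drug in induced and uninduced cultures, sampling over the first 30 minutes. Omit it only if full-length plus released VSG stays constant without it. Otherwise, add nine volumes of prewarmed medium containing the lowest effective dose, and chill the zero sample immediately. Because the drug could itself affect trafficking, also compare later decay rates with and without it.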